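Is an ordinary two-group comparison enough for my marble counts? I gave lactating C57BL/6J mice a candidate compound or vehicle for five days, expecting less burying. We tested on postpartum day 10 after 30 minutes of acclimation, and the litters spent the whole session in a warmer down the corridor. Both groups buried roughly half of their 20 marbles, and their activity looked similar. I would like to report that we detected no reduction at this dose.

Calculate the difference between group means with its 95% confidence interval, using Welch's method if the counts are reasonably symmetric. If the interval includes zero, report no detected reduction and state how large a decrease remains plausible.

A null result becomes uninformative when mothers are tested beside their pups, because controls then bury about one marble and can hardly go lower. Your litters were down the corridor, and your controls buried plenty, so a decrease had room to appear. Go ahead with your comparison, describing the outcome as burying during pup separation.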